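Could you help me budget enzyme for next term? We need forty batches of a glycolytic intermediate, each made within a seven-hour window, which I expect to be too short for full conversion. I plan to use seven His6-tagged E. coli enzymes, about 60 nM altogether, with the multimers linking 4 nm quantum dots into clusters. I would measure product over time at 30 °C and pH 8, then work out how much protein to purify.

Settle the assembly first, because a slow preparation will inflate your protein budget.

Titrate the dots at fixed enzyme concentrations. At your loading, expect roughly eight times as much product near 25 nM as near 0.6 nM. Choose enzyme ratios by simulation with on-particle kinetic constants, which can nearly double output.

Then build the clusters in pathway order. This outperforms premixing on nanoplatelets, while going backwards underperforms it, and dots like yours gain further from being supplied in portions. Add a seventh of the dots to buffer, follow with the first enzyme, mix gently and wait 10 minutes. Repeat down the pathway. Incubate for at least 3 hours at 4 °C in darkness, add substrate and cofactors, and avoid vigorous shaking.

The benefit varies between labs, so include premixed, reversed and unportioned pathway-order versions in your pilot, each prepared independently three times with matching amounts and incubation, plus a dot-free control.

Base your budget on the best ordered assembly's seven-hour yield, unless the premix comes within preparation-to-preparation variation or does better.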